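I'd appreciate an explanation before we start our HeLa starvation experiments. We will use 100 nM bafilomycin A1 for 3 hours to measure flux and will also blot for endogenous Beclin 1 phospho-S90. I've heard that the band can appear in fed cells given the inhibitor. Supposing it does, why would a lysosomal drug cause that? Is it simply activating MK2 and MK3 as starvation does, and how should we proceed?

Expect the band, because that treatment does trigger S90 phosphorylation in fed HeLa cells. The response depends on reactive oxygen species, and the scavenger N-acetylcysteine blocks it. Inhibition of the vacuolar ATPase probably generates those oxidants, although the connection is unproven. MK2 and MK3 account for most of the starvation response, but the kinase acting after bafilomycin hasn't been identified, so don't attribute this band to them.

You can proceed without resolving that. Culture cells in full medium and HBSS, each with and without bafilomycin. Use the LC3-II difference within each pair for flux. For signaling, compare phospho-S90 over total Beclin 1 between the untreated cultures, since a treated fed reference can mask part of the response.

To confirm oxidant dependence, pretreat separate fed cultures with 5 mM N-acetylcysteine for 1 hour, then continue with or without bafilomycin. Because its influence on flux and starvation signaling is unsettled, confine it to that control, and measure the starvation signal in cultures given neither compound.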